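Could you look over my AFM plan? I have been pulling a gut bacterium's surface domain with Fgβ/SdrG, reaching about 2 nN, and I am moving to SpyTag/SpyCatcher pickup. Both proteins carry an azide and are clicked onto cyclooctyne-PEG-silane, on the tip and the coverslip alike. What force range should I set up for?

Keep a range that comfortably covers 2 nN. Going covalent can lower the attainable force when proteins are held by maleimide-thiol adducts, probably because a tether pulled only once misses the strengthening ring hydrolysis that repeated reversible pulls promote. Your proteins are clicked on at both ends, so there is no such ring to open and no reason to expect that loss. Go ahead with the switch. Calibrate the cantilever as usual, select single tethers by their unfolding fingerprint, and read the working limit from your first curves.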